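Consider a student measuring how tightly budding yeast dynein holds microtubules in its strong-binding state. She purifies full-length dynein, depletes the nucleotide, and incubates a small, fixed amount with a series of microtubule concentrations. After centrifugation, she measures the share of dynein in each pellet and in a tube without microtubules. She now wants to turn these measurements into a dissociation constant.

Such data arise because attached motors sediment with the polymer. In truncated seryl-tRNA synthetase fusions, attachment also depends on the stalk register imposed by the junction. Dyn1 3015–3309 binds weakly, so strong binding calls for a 3097–3220 graft or for 3019–3309 disulfide-linked through K3077C/A3250C.

This student's dynein is full-length, however, and adopts the strong state naturally without nucleotide. The ordinary analysis is correct. She should subtract background sedimentation and fit fraction bound = Bmax × T/(Kd + T), where T is polymerized tubulin in excess and Bmax is the plateau.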